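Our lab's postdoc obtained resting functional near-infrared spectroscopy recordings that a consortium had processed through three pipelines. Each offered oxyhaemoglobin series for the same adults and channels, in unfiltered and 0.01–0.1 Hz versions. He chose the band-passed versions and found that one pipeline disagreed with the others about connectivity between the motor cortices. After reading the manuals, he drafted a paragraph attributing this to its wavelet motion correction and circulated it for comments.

The attribution is premature, because the manuals describe intended processing and he has not established what happened to these files. Shared outputs can carry the name of a step that never ran. In the ABIDE fMRI release, NIAK's nominally filtered series are copies of its unfiltered series, whereas the other three pipelines are truly band-passed. The same slip in optical data would leave pulse and breathing signals in one pipeline's output, and he would be crediting their effect to motion correction.

I would ask for the following work, of which the first three steps matter most.

1. Collect both versions from all three pipelines. For each participant, find the largest absolute difference between versions across channels and time points. A zero shows that the filter setting had no effect.

2. Plot spectra using each recording's sampling rate. Filtered series should fall away strongly above 0.1 Hz, while unfiltered ones often retain a heartbeat peak near 1 Hz. This reveals which state any duplicates are in. Weak power below 0.01 Hz is poor evidence, as drift correction produces it too.

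3. Run one band-pass over every verified unfiltered series. Transform correlations with z = arctanh(r), and calculate each person's motor connectivity gap between pipelines before and after matching. The change estimates how much unequal filtering contributed.

4. With the channel grouping fixed, subtract average between-network correlation from average within-network correlation. If almost no contrast appears, verify channel order and positions before interpreting it.

5. Rewrite the paragraph to begin with any confirmed mismatch and its contribution. Describe wavelet correction as untested until he has changed that step alone. If the spectra agree from the outset, he can move directly to that test.

In fMRI, a missing filter seems to explain only modest gaps. That expectation may not transfer to optical recordings, so he should take the size from his own matched comparison.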